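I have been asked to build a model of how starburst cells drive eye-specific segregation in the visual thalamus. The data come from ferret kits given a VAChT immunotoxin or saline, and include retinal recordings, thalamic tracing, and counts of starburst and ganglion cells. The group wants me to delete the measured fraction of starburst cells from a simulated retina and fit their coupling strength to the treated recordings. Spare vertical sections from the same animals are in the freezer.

I should get those sections stained for calretinin and counted through every layer before fitting anything. Even with a starburst-selective antibody, the conjugate may have removed a similar fraction of horizontal cells, and my fit would assign any consequences to starburst coupling. Surviving ganglion cells cannot exclude this. I need 1 − (treated density / control density) for each class, especially horizontal cells. If another class is substantially depleted, I can still model how disrupted retinal activity affects segregation, but a starburst-specific parameter must await a more selective manipulation.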